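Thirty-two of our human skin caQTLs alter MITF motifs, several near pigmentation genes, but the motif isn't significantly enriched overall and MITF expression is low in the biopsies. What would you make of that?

It could well be a real melanocyte signal diluted by bulk tissue. Melanocytes make up only a few percent of the epidermis, so low MITF expression is expected, and a test across all skin peaks could easily miss their contribution. However, 32 matches could also arise by chance, and TFE3, TFEB and USF bind very similar sites, so I'd expect only a subset to involve MITF.

I'd first repeat the enrichment within melanocyte-specific peaks. Public skin single-cell ATAC will do, since it only defines the regions. Take both the caQTLs and the tested non-QTL controls from those peaks, and compare the fraction altering MITF motifs with Fisher's test. Melanocyte enhancers are rich in MITF sites anyway, so controls from all skin peaks could create a false enrichment. Look at the counts too, because bulk biopsies may yield too few melanocyte caQTLs for a negative result to mean much.

Then overlap the peaks with melanocyte MITF ChIP-seq, and check whether the better motif match is usually on the more open allele. Melanocyte specificity, binding and consistent direction together would make a good case, whereas peaks also open in keratinocytes favor the other factors.

Check confounding too, because pigmentation alleles track ancestry, and melanocyte content varies between biopsies. Include genotype PCs and a melanocyte score from markers such as PMEL, DCT and SOX10. Allelic imbalance in heterozygotes, corrected for mapping bias, is especially useful because it is measured within each person.

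For the survivors, look for colocalization with melanocyte eQTLs and pigmentation GWAS signals, then test the best two or three in primary melanocytes with and without MITF knockdown. Until then, I'd call them candidate melanocyte regulatory variants.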